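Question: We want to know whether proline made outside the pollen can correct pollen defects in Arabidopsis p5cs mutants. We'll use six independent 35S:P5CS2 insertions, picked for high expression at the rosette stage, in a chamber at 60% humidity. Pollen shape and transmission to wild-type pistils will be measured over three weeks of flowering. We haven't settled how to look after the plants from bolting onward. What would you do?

Best answer: Most people would worry about an insertion disrupting a fertility gene, but six independent lines will expose an oddity like that.

I'd pay more attention to the weeks between selection and measurement. Showing that something works early doesn't show that it keeps working, and if it stops before the outcome is decided, the experiment leans toward "no effect" regardless of the biology.

For you, the early evidence is rosette expression, and the outcome is decided in the anther. Around flowering, 35S-driven P5CS can decline until proline is no higher than in the untransformed mutant. Ordinary careful watering could then give you a failed rescue that tests nothing, and weeding out the affected lines could leave you without plants.

What can help is mild salt, which can restore floral proline without evidently making the pollen worse. The mechanism is unknown, and the regime has little independent support and isn't necessarily optimal, so build in checks.

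Dissolve 5.84 g NaCl per liter to make 100 mM, and water with it twice a week from the onset of flowering until the experiment ends, however good the rosettes look. Keep salted and unsalted sets of wild type, untransformed mutant and transgenics. Use flowers that developed during treatment, and cut the dose if wild-type pollen deteriorates. Measure free proline in at least three inflorescence samples per group, and trust the rescue test once salted transgenics clearly outstrip salted mutants and come near unstressed wild type.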